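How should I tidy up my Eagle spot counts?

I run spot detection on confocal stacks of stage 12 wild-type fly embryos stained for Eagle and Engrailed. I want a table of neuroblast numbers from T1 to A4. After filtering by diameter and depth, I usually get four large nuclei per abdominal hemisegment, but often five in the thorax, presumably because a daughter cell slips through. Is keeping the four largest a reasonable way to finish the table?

That filter would probably delete a real neuroblast. Five is the expected thoracic number at stage 12, giving thirty across both sides of T1 to T3. The familiar set of NB2-4, NB3-3, NB6-4 and NB7-3 omits a thoracic cell provisionally named NB3-4, so a cap of four loses one cell in five.

Remove the cap and stain for Eagle, Engrailed and Msh, adding Deadpan to exclude daughters. Label the posterior Engrailed-positive pair as NB6-4 and NB7-3. Among the remaining neuroblasts, the one without Msh is NB3-3. The Msh-positive cell anterolateral to it is NB2-4, and the Msh-positive cell just medial to it is NB3-4. Avoid naming spots from coordinates, because NB3-4 sits where you would expect NB3-3.

Your abdominal segments provide a control, as they should lack that medial cell. Their total of four includes NB6-4, which is a glioblast there, so say so in the table.

The fifth cell comes from a single study, and how often it is detectable is unknown. Score some stacks manually to estimate that, and inspect thoracic counts of four for missed or merged nuclei.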